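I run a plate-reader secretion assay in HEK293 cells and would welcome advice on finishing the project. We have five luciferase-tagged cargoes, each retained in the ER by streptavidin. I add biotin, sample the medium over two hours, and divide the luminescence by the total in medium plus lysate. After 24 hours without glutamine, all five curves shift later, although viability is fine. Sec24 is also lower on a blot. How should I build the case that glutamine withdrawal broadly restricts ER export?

Your five curves all start their clock when you pipette biotin, but the cargo cannot move until biotin gets inside and unhooks it. If glutamine withdrawal slows that process, every curve shifts together. This holds for a luminometer just as it does for a microscope. The Sec24 blot cannot settle it, because COPII proteins can decline while transport recovers.

Your priority is to obtain evidence that does not depend on biotin.

1. Fuse a luciferase cargo to self-aggregating mutant FKBP and release it with 50 µM SLF, a synthetic FKBP ligand.

2. Follow a native protein that is never held back. Tag ERGIC-53 with SNAP at its own locus and take inclined-illumination images a few seconds apart. Line up new peripheral spots by their first frame and compare how steeply they initially brighten. Recycling makes this indirect, but it also looks close to ER exit, whereas your plate assay includes later transport.

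3. Test all three systems fed and at 2 and 24 hours of withdrawal. Include two hours of full starvation to see whether each can register slowing. Make up the triggers in each well's own medium.

4. Sample secretion until it plateaus and find the time to half of the baseline-subtracted plateau. Do three independent experiments, starting with about 20 cells per condition for imaging. Present a treated-to-fed ratio and confidence interval for each system.

If both release systems and ERGIC-53 slow, you can argue for broad restriction. After prolonged starvation, however, disaggregated and endogenous cargoes can behave normally while a hooked reporter remains delayed. Whether that happens with glutamine is something you must measure. If it does, limit your claim to those cargoes or that assay.

You could then increase biotin until the curves stop shifting in each medium, and compare an identical cargo under both triggers. Neither check is validated, but a delay seen only with biotin would point towards release.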